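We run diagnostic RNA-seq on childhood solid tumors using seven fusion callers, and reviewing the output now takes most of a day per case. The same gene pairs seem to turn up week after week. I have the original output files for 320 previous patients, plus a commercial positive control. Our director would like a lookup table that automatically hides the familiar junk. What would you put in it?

Count a previous patient toward a pair's frequency only when at least three of the seven callers reported it in one sample. If any single report counts, one prolific caller's errors can push a real driver over your cutoff, hiding it even in a child whose result is well supported.

After reconciling gene names and partner order, store that count divided by 320, alongside seven frequencies for the individual callers. For a new case, require three votes first, then hide pairs with a consensus frequency above 10%. Confirm that your commonest driver falls well below that level. A vote from the only caller that habitually reports the pair deserves little weight, so judge such candidates on the others' evidence.

Next, remove same-strand neighbors under 200 kb apart and pairs for which no caller has four reads. Known pathogenic pairs escape all filters with two votes and go to manual review with one.

The frequency scheme is not firmly validated, so challenge it with diluted control and confirmed patients, each excluded from the table, both with and without the exemption.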